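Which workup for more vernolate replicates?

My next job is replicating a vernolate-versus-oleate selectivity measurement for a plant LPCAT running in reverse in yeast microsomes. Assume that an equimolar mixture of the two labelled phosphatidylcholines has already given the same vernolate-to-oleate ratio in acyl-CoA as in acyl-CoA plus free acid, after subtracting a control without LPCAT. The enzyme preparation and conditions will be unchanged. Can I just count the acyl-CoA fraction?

Yes. The shortcut fails when one acyl group is disproportionately recovered as free acid. Ricinoleate does this with Arabidopsis LPCAT2 in yeast microsomes, and acyl-CoA counts then invert the preference.

Your mixed-substrate comparison is the appropriate check for a different unusual fatty acid, and including the free acid leaves your corrected ratio unchanged. Acyl-CoA therefore reports selectivity correctly under these conditions. Wash the aqueous phase and protein with chloroform, saponify, acidify, extract, separate and count. Subtract the no-LPCAT control, divide vernolate by oleate, and stay with that workup for your replicates.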